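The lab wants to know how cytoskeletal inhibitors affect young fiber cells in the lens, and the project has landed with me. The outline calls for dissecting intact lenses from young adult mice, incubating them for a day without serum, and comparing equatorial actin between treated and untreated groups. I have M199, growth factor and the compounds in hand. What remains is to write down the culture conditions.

Everything depends on my untreated lenses still resembling lenses from the eye, so I must settle FGF2 first. Without it, hexagonal packing deforms and stray protrusions appear. At just 5–25 ng/mL, tips crowd together and lose protrusions they ought to have, which could conceal a drug response. That rules out copying the 100 ng/mL used for explant differentiation. Every group will get 1 ng/mL, in M199 with 0.1% BSA, 2 mM L-glutamine and antimicrobials, at 37°C in 5% CO₂.

I cannot assume habitual inhibitor doses are safe either. I will begin with 40 µM (S)-nitro-blebbistatin, 50 µM Y27632 or 100 µM NSC23766, each with matched solvent. Abnormal fibers are expected at 50, 100 and 200 µM, respectively.

These figures rest largely on appearance, and my FGF2 batch may differ. I will therefore line up vehicle and freshly fixed images at the fulcrum. Spikes in the hexagonal zone would suggest too little FGF2, while missing posterior lamellipodia would suggest too much. Either finding sends me to a series of 0, 0.5, 1 and 5 ng/mL.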